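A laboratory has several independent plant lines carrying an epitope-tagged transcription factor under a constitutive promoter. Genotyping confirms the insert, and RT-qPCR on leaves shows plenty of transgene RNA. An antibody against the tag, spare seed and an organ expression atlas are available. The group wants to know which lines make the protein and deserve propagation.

A band reflects the balance of synthesis and destruction. With transcript level M, translation rate k and degradation constant d, protein settles at P = kM/d. A constitutive promoter keeps M high but leaves d free to vary between organs. Fast proteasomal turnover can therefore empty an RNA-rich leaf, and no extraction buffer restores protein lost before harvest.

The sample must come from where the factor persists, and the best first guess is where its native gene is most active. That guide rests on limited, qualitative evidence, so test it.

1. Find the peak tissue and stage in the atlas.
2. Blot that tissue beside leaves, with matching nontransgenic samples and transfected protoplasts as a detection control.
3. Investigate blanks by lowering d in living cells. Give stable-line leaf protoplasts 50 µM MG132 or DMSO alone, and extract at zero, two and four hours. A band only with MG132 suggests proteasomal turnover.
4. Compare all lines at one stage in the tissue that worked.

Test function separately by mutant complementation, since tags can reduce activity.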